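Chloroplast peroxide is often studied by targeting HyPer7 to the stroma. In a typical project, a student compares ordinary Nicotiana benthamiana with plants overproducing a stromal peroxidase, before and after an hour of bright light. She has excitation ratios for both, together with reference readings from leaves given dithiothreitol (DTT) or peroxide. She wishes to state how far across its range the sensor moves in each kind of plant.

The extra peroxidase is the detail that matters. In such tissue DTT can raise the HyPer7 ratio, so each line's own DTT reading may give an incomparable zero. Evidence from chloroplasts is thin, so check both lines in both light conditions: three minutes after infiltration, 10 mM DTT must read below mock.

Where it does not, take the floor from stroma-targeted ascorbate peroxidase alone, verified against tissue without that construct. If no floor holds, adopt an explicitly wild-type-referenced scale. Should the peroxide maxima differ too, simply express ratios relative to wild-type mock.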